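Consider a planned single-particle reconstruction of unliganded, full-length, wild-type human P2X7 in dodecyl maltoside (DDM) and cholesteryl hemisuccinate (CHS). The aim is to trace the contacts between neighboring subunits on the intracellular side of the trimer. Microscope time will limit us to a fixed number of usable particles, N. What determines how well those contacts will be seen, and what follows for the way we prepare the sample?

1. Begin with the particles. Human P2X7 purified at low CHS can, unlike the rodent receptors, separate into two classes. Both have essentially the same extracellular and transmembrane density, E. Only a fraction f also shows the cytoplasmic density, C, comprising the cap, C-cys anchor and ballast.

2. Average them. To a first approximation, the map is f(E + C) + (1 − f)E = E + fC. The shared part keeps its full strength whatever f is. If f were one half, the cytoplasmic part would appear at half strength in an otherwise excellent map.

3. Consider the obvious remedy of pooling more images. This reduces noise but leaves f unchanged, so C remains weak relative to E.

4. Sort instead. Ideal classification focused on the cytoplasmic region restores E + C, but retains only fN particles. For existing data, this is sufficient whenever fN supports the refinement, and the recipe can then stay. A gel is also needed, since proteolysis could remove C altogether.

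5. With N fixed and the sample still to be made, choose a preparation known to provide enough complete particles. Here the argument rests on experience, as the algebra supplies no relation between f and CHS, and a causal link is unproven. Extraction in 40 mM DDM with about 17 mM CHS Tris salt, against 8 mM for mouse, gives human maps that contain C.

6. Convert to weights. At about 511 g/mol, the DDM is 20.4 mg/mL. At about 608 g/mol, the CHS salt is 10.3 mg/mL. A 5:1 premix would deliver only about 4 mg/mL.

7. Apply the change at extraction alone. Homogenize in Tris-buffered saline with 15% glycerol, and solubilize with the mixture in step 6. Use Tris-buffered saline (pH 8.0), 5% glycerol, 1 mM DDM and 0.2 mM CHS for affinity purification. Finish by size exclusion in 20 mM HEPES (pH 7.0), 100 mM NaCl and 0.5 mM DDM alone, and freeze grids from the trimer peak.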